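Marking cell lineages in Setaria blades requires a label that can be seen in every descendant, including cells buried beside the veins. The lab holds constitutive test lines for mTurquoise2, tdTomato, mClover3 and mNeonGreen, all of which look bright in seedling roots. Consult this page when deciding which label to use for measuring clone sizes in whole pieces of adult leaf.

1. Shortlist labels by survival through ClearSee, because live brightness does not guarantee it. In rice, mTurquoise2, tdTomato and mKOκ persist after 1.5 hours of fixation.
2. Budget for surface scraping plus three hours with mClover3, since underfixed clones could disappear.
3. Reserve mNeonGreen for live work, because neither scraping nor fixing overnight adequately rescues it in rice.
4. Aid fixative entry by keeping samples under vacuum in fresh 4% formaldehyde and 0.1% Silwet L-77, venting five times initially and then quarter-hourly.
5. Check each cleared label against living tissue, matching depth and settings, as these qualitative rules are unverified in Setaria.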